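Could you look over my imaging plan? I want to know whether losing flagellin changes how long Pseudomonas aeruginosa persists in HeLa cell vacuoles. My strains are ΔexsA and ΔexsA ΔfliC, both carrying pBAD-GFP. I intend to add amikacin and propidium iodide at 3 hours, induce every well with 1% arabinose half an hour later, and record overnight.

Go ahead and induce both. A shared arabinose label becomes a problem when a strain has a working type III secretion system, because induction can reduce its secretion and cytoplasmic spread, making it resemble a null mutant. Such a strain would need a secretion-promoter GFP reporter. Both of yours lack the activator ExsA, so they have no type III secretion to lose and could not switch that reporter on. Keep your schedule, image hourly from 4 to 20 hours, and compare persistence in invaded cells that exclude propidium iodide.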